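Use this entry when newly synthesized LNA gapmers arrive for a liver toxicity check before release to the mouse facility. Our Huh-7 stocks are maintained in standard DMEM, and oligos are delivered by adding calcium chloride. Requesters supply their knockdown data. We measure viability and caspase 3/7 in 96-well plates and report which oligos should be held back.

Healthy readings arise either because an oligo is harmless or because glucose-fed hepatoma cells survive its mitochondrial effects through glycolysis. Adding calcium to ordinary DMEM can therefore give false negatives.

1. Dose in glucose-free DMEM with 10 mM galactose, 10% FBS and 9 mM added CaCl₂. This step matters most, because it forces dependence on mitochondria. Low-glucose DMEM still feeds glycolysis.
2. Run matched glucose plates, since greater toxicity in galactose suggests mitochondrial involvement.
3. Titrate up to 2–3 µM, including our hepatotoxic and tolerated standards, which define the thresholds.
4. Pick the exposure within two to five days that best separates the standards, because earlier readings can miss injury.
5. Subtract blanks and divide by oligo-free wells of identical medium, as galactose changes growth.
6. Require healthy untreated galactose wells and separated standards, or negatives cannot be interpreted.
7. Hold back oligos causing concentration-dependent death or caspase activation in galactose, even if glucose plates look normal.
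8. Compare our calls with later mouse outcomes, because evidence for this screen's accuracy is still thin.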